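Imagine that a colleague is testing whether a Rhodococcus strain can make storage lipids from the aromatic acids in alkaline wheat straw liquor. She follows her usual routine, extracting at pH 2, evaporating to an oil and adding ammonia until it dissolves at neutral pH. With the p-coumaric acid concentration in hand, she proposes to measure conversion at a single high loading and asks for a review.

One loading could mislead her. Similarly prepared poplar extract can carry about four ammonium ions per p-hydroxybenzoic acid and, when concentrated, convert poorly in Novosphingobium. Whether ammonium or co-extracted organics are responsible is unsettled. For straw and Rhodococcus, this is a risk to check.

She should record base demand, total the culture's ammonium and compare dilutions with pure substrate. With poplar, pH 5.5 extraction and water back-extraction bring the ratio near one, without proven conversion gains at equal strength. If dilution yields too little lipid, she should try that, first confirming recovery at small scale.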